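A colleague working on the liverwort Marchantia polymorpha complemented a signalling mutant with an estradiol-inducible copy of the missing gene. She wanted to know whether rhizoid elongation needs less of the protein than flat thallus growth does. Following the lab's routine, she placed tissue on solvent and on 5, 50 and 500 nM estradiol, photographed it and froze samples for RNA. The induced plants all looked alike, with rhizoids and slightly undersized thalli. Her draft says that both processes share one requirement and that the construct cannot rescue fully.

Neither conclusion follows yet. The larger gap is between zero and 5 nM, where both processes returned without any plate to show their order. In moss, XVE/LexA rescue can run its whole course below 1 nM, with distinct forms only a doubling apart. That range rests on little evidence and may not carry over to a liverwort, but her own plates point downward too.

She should repeat the work in this way.

1. Prepare solvent-matched media at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, along with 1 µM.

2. Start from uniform tissue with as little prior hormone exposure as practical. Verify that new growth on solvent is mutant and that wild type grows normally throughout the series.

3. Score rhizoid length and thallus shape at fixed ages, using criteria chosen beforehand. Note the first dose at which each is restored. If the changes fall between 0.9 and 5 nM, or elsewhere, cover that interval in twofold steps.

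4. Examine the 1 µM plants before declaring a ceiling, because some lines keep responding up to about that concentration. Any gain in expression or rescue over 5 nM calls for a further titration between 1 nM and 1 µM.

5. Divide transgene transcript abundance by the wild-type total for the gene family, which is simply the native gene if it has no paralogues. Small thalli could reflect a plateau below that total, but they could also reflect harmful overexpression. Her frozen samples can help distinguish the two.

6. Compare the intermediate plants with weak alleles or partial knockouts, if any exist.

The revised draft should order the two processes by the doses at which they visibly return. Similar RT-qPCR readings at low doses would not overturn that order, since the assay may be working near its detection limit.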